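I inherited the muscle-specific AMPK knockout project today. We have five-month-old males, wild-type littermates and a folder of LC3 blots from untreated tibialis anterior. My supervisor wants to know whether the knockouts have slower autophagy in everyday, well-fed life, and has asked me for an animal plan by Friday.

Before committing any knockouts, I must see colchicine raise LC3-II in our own fed wild types. It normally does, but not in everyone's hands. The old blots cannot settle the question, since slow production with slow removal can look normal.

I'll inject 0.4 mg/kg or vehicle intraperitoneally at hours 0 and 24, dissect at hour 48, and normalize LC3-II to a loading control. The scatter will tell me how many mice I need.

If the increase is convincing, everyone keeps their chow. I'll blot both genotypes side by side, take colchicine minus vehicle means for each, and test the genotype-by-colchicine interaction.

What if it is flat? I'd be tempted by 0.6 mg/kg, but that can kill mice. Instead I'd add matching arms fasted during treatment, with explicit approval, water and frequent checks. A full 48 hours could take a fifth of their weight, so I'd pilot for the minimum that produces accumulation. Any difference there would concern induced flux, and I'd have to tell my supervisor that the basal question remained open.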